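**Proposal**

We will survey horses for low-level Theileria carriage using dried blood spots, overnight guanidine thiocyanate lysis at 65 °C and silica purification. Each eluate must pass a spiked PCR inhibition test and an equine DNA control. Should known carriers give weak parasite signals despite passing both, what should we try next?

**Review**

Most would blame haem inhibition, but the spike covers that. My concern is that lysis starts near its maximum, with nothing milder for comparison. Beyond an optimum, added effort lowers output. Excess donor bacteria, for example, can kill the recipients they are meant to edit by mating with them repeatedly.

Hours in buffer may be your excess. If so, lysing longer would not help, and carriers would be missed despite plentiful horse DNA.

Try less time. Sparse Plasmodium falciparum DNA can disappear from detection after this overnight treatment while host DNA improves. The reason is unknown, and the effect isn't established for Theileria. Compare one hour, two hours and overnight, purifying immediately, with at least three carrier spots each and duplicate reactions. If overlong lysis is responsible, the short incubations should give earlier parasite Cts. Select on those, because the equine control could favour the wrong condition.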